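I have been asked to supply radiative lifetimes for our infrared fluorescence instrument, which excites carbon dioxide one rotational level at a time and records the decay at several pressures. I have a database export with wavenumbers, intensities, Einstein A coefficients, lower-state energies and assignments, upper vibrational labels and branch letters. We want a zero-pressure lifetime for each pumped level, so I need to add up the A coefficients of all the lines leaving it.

First I should pair each line with the database's parent list by lower-state assignment, wavenumber and intensity, leaving out branch, upper J and upper parity. Even a standard database can have wrong P/Q/R letters on many otherwise correct lines. A wrong letter means a wrong upper J, so I would add a good coefficient to another level's sum. I don't know whether this export is affected, so I'll count the label disagreements, check which upper level equals lower energy plus wavenumber, and repair the labels before summing anything.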